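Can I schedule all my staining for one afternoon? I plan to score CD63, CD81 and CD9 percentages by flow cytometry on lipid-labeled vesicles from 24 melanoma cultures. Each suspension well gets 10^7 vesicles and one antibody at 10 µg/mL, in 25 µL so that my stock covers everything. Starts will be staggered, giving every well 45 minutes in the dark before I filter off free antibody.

Best answer: Most people would worry about unequal incubation times, but your staggered starts take care of that.

I would look instead at the reaction size, which was chosen to fit the supply. Keeping a reagent's concentration constant doesn't guarantee the same labeling in less liquid, and one target can suffer while others look fine. In your wells the likeliest such target is CD63. You could use up all 24 preparations and conclude that few of their vesicles carry it.

With these amounts, CD63 can read roughly fourfold lower in 25 µL than in 100 µL, with CD81 and CD9 unaffected, though your cultures and antibody clones may differ. Nobody has settled why, and going to 20 µg/mL may not recover it.

Book a pilot first. For each antibody, compare 25 and 100 µL across 2.5–20 µg/mL and 2.5 × 10^6 to 10^7 vesicles, with isotypes at each concentration. Take the cheapest condition whose percentage no longer rises with antibody, volume or reduced input. Budget 1,000 ng of CD63 antibody per well for now. If that is too much, try 2.5 × 10^6 vesicles in 25 µL, and schedule the full run once you have confirmed agreement with the larger reaction.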